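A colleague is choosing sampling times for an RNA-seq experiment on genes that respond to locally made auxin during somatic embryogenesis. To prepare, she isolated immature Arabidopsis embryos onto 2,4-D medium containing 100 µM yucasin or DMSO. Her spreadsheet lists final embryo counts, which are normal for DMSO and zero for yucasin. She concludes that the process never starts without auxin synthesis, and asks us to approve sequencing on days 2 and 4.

The sequencing should wait, because those zeros are inconclusive. Yucasin can kill every explant when it is applied straight after dissection, and her spreadsheet says nothing about survival. She could end up sequencing dying tissue and calling the differences auxin responses. Thriving DMSO controls cannot rule this out, since they never met the drug.

She should first look at any remaining plates or photographs for bleached, arrested explants. She should then repeat the culture, keeping all embryos on 2,4-D medium without yucasin for one day before moving them to yucasin or to matched 0.1% DMSO. Survival and growth need their own columns beside embryo yield, and the dose for sequencing must leave the tissue alive. The lethality rests on one laboratory's observation, so a directly plated group would be a useful check in her hands.

She can then pick sampling times by imaging a WOX2 reporter on days 5–9. In living, treated explants, the signal can appear and then fade. That would point to failed maintenance of embryo identity, which her proposed samples would be too early to capture.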